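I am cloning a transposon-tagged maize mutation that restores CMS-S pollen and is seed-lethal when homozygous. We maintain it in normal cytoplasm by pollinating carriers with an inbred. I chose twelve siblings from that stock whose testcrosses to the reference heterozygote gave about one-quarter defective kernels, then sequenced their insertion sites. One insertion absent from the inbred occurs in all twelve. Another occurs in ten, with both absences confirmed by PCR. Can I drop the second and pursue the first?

Yes, go ahead with the insertion found in all twelve.

Near misses deserve protection when plants are obtained through pollen from a CMS-S father and counted as carriers because they are fertile. Only restored pollen works in that cross, so it selects new restorers at many loci, and some offspring can be fertile without the original mutation.

Your stock has normal cytoplasm, where pollen needs no restorer, so that selection is absent. You also identified each carrier by failure to complement the reference allele, which a new mutation in another gene would not ordinarily mimic. All twelve should carry the causal lesion. The two plants that lack the second insertion yet fail to complement are good evidence against it, and PCR has already dealt with missed calls.

The remaining insertion could still be a linked neighbor of the cause. Genotype more carriers to look for recombinants, then obtain independent alleles of the gene. Check that they fail to complement the seed defect and restore pollen in S cytoplasm.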